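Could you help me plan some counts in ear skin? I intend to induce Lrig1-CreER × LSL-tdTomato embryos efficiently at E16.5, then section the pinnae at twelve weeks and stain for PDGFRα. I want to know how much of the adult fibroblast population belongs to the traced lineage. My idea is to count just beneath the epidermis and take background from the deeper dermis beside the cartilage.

A cell turns red when it or an ancestor recombines the reporter, wherever it now sits. In adult back skin, this trace reaches the dermal sheath, reticular dermis and occasional Sca1+ cells in the fat layer. That is not established for ear, but your proposed background region could contain real label.

Take background from about three never-induced mice of matching genotype, age and hair cycle stage. At every depth, calculate each animal's tdTomato+ share of PDGFRα+ cells, counting the sheath separately. Credit your induction with only the excess over those controls.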